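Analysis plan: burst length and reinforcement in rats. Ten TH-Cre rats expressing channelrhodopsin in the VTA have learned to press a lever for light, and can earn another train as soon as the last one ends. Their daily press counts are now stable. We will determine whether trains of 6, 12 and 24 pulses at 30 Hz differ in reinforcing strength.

We will compare trains with the lever unrewarded for 1 s after train offset, because immediate re-arming can leave weak and strong trains alike at maximum pressing speed. Square-root press counts will be tested for a within-subject interaction between train length and lockout.

Laboratories' results differ, so we will first pilot 0, 1, 3 and 10 s, lengthening the wait if all trains stay near baseline. Mice may falter at 3 s, whereas gradually trained rats can tolerate 20 s. We will also pilot 5–10 presses per reward, although ratios can collapse responding and their support concerns frequency rather than duration.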